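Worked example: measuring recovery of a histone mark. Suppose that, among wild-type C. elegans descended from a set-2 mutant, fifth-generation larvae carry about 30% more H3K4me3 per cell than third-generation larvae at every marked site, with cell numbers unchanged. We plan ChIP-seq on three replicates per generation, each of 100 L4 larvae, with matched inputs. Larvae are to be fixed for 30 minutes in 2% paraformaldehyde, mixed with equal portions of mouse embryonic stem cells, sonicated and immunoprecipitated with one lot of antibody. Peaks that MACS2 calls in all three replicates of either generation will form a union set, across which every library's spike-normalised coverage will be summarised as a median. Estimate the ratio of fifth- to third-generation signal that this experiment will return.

The experiment should return a fifth- to third-generation ratio of about 1.3.

Each sample contains the same number of worm cells and the same amount of mouse chromatin, and the antibody recognises H3K4me3 in both species. Fifth-generation samples will therefore yield about 30% more worm fragments from marked sites for each mouse fragment recovered. Scaling to the mouse reads corrects for differences in recovery and sequencing depth while preserving this increase, which scaling to total worm reads would largely erase.

Could the union set create a difference if more peaks are called in the fifth generation? For that to matter, the median would have to be dominated by borderline sites admitted because noise happened to favour that generation. Here, a peak must appear in all three replicates, which excludes most chance calls, and H3K4me3 promoter peaks are generally well above background. Every library is also measured over the same intervals, so a site called only in the fifth generation still contributes its actual third-generation coverage. Those weaker sites carry the same true 30% increase as the rest, and including them will barely affect the ratio.

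Multiplying the signal at every site by 1.3 also multiplies the median by 1.3. If the third-generation median is 10 normalised units, the fifth-generation median will be roughly 13, with some scatter among replicates.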